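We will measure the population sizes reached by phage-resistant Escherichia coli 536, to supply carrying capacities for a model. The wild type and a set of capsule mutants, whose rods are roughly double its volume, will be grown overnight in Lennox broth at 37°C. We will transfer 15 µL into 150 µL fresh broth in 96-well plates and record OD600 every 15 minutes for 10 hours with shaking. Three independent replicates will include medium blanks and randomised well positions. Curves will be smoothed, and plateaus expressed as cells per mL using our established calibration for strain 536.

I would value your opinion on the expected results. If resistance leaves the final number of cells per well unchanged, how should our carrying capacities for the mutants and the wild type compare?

A plate reader estimates culture density from the light that cells scatter out of the beam. Larger cells scatter more, so OD600 follows total biomass much more closely than cell number, and a conversion to cells per mL holds only for cells resembling those used to calibrate it.

Could the mutants differ enough for that to matter? A change in the capsule alone might have a modest optical effect, but these rods have twice the wild-type volume. As a rough estimate, each will contribute 1.5 to 2 times as much OD, depending on its shape, density and the reader's optics. The 536 calibration will count that extra signal as extra cells. Blanks, randomisation and replication cannot remove the error, because it follows the strain.

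With equal final cell numbers, your calculated carrying capacities will therefore be roughly 1.5 to 2 times higher for the mutants, provided the size difference persists at the plateau. The model would assign resistance a gain in population size that does not exist. Growth rates from log OD are much less affected, since a constant scaling factor leaves the slope unchanged.

I recommend calibrating each strain against microscope or flow cytometry counts of plateau-phase cells, diluting samples into the reader's linear range. Alternatively, count the cells directly at 10 hours and use those values in the model. Either approach should then return equal carrying capacities.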